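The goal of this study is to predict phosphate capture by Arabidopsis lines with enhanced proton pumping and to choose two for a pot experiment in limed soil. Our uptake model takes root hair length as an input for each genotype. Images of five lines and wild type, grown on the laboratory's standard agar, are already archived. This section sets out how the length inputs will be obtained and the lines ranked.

The obvious first move is to feed mean lengths from the archive into the model. However, standard agar contains only 0.5 g/L MES, which lets strongly pumping roots lower the surrounding pH and curtail their own hairs. We could end up rejecting the lines whose hairs are longest where pH is stable.

We will instead regrow all six genotypes on standard and 10 mM MES plates in parallel, starting at pH 5.7 with equal potassium. Several hundred hairs per group will be measured at three days, with the plate as the unit of replication. We will estimate each line's difference from wild type on both media and test the genotype-by-buffer interaction.

The uptake model will then be run with each set of lengths. No line will be discarded for a deficit that disappears or reverses at 10 mM, and that medium will guide selection because limed soil also resists acidification. Since 10 mM is a working concentration and agar only approximates soil, we will verify plate pH and remeasure hairs in the pots.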